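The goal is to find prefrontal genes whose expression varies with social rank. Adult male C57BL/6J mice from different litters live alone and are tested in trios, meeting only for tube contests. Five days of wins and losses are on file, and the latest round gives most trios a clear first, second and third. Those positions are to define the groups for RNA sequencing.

Sequencing now could compare groups labeled largely by noise. Three pairwise contests have eight possible outcomes, six of which give a clean order. Coin flips thus produce an apparent hierarchy three times in four.

Evidence of rank must therefore come from repetition. If one mouse wins independent contests with probability p, successive winners match with probability p² + (1−p)². This is one half for an even pair and approaches one only for a lopsided relationship.

Brief tube meetings seem too slight to create that asymmetry within a week, so supply territorial encounters first. Balancing home advantage requires each pair to meet in both cages, giving n(n−1) sessions, each lasting 30 to 60 minutes under dim red light.

Intense encounters can lengthen both opponents' defensive times, A and B. Taking A/(A+B) cancels that shared scale, and higher values predict lower rank, unlike attack counts.

Then run two oppositely ordered tube round robins daily for at least seven days. Other laboratories' results are mixed, so check for above-chance repetition and four unchanged round robins before collecting tissue.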